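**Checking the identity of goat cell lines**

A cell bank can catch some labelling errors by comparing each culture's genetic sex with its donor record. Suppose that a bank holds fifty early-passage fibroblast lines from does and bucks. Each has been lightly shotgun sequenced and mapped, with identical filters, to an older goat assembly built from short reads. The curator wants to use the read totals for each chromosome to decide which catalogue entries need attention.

The older assembly is the detail that matters. An incomplete reference may depress apparent X coverage in every line, so normal female cultures could miss the human threshold of 0.80 and be mistaken for mixtures. Sheep mapped to Oar_v4.0 show such a shift, with females about a quarter below theory. Its cause is unconfirmed, and its size in goats must be judged from the bank's own data.

Express each chromosome's coverage as reads per base, and divide the X figure by each of the 29 autosomal figures. The mean is Rx, and its standard error is the standard deviation divided by √29.

Plot all lines, verify that there are two modes, and locate them using k-means with two groups. The higher group represents XX, even well below 1.0, and should average about double the lower. Draw two thresholds within the gap. Score a line XX if its interval, Rx ± 1.96 standard errors, lies above both, XY if it lies below both, and undetermined otherwise.

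Reserve follow-up for lines that contradict their records or fall outside both groups.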